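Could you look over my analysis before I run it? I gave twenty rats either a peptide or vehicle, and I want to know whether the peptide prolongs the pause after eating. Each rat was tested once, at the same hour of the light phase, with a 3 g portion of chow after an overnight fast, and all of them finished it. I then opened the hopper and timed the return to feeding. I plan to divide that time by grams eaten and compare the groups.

Pauses like these arise as a meal empties from the gut and the rat becomes ready to eat again. Dividing by meal size misleads when earlier meals leave unequal residues, or when baseline waiting gets divided by different amounts. Your rats all started essentially empty and ate the same 3 g, so there is nothing to carry forward, and your ratio simply rescales the pause.

Go ahead as planned. Compare the groups with one value per rat, using Welch's t-test if the distributions allow, and report the difference with its confidence interval as an effect after fasting.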